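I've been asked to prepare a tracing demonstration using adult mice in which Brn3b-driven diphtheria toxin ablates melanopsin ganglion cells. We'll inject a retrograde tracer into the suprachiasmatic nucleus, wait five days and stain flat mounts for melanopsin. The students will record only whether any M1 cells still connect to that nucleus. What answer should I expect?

This sorts cells by a distant consequence of gene activity, and such sorting puts weak positives among the negatives whenever they can't complete the final step. That does happen here. The M1 cells projecting to the clock contain some Brn3b mRNA, and probably live because their toxin dose is too low. They even depend on the gene: deleting it shrinks them, as it does the larger subtypes, and makes entrainment less robust.

To mislead me, though, survival would have to be standing in for something else, such as expression or the outcome of a knockout. The students are asking only whether connected cells remain. A survivor with a little Brn3b counts just as much as one with none.

I expect tracer-filled, melanopsin-positive M1 cells, and I'll run the injection and stain as written.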